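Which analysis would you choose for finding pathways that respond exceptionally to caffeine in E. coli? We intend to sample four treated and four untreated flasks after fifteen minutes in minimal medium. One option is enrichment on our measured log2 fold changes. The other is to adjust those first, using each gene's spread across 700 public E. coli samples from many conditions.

Your first option treats a big movement as an unusual one, although genes differ in their normal reach. Any measure that grows with a secondary trait promotes whatever is rich in it. Bacterial surfactant halos are an example: a wider one can come from a less active colony, probably because its molecules travel farther. Your far travellers are plastic stress genes, which would overshadow constrained pathways that caffeine really disturbs.

Choose the second, and regress plasticity out before ranking. Estimate it as the standard deviation of log expression, corrected for expression level. Fit change size against it by log-log LOESS, separately for significantly induced and repressed genes, and score from the residuals, keeping directions. Check that the correlation with plasticity falls to about zero, then report enrichment from both rankings.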